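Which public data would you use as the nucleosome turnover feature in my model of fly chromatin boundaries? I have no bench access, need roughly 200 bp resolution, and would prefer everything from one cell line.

I would use the S2 cell CATCH-IT data from Deal, Henikoff and Henikoff (2010, Science), available in GEO. It measures newly synthesized histone incorporation on tiling arrays dense enough for 200 bp bins.

1. Take the pulse enrichment over input, check the assembly, and lift it to dm6 if necessary.
2. Average into 200 bp bins, treating bins without probes as missing.
3. Add S2 insulator profiles from modENCODE and boundaries from S2 Hi-C, noting that S2R+ is a distinct subline.
4. Include nucleosome occupancy, accessibility and promoter distance as covariates, since many fly boundaries are active promoters.

If you prefer sequencing data, look at the untreated S2 CATCH-IT controls from Teves and Henikoff (2014). Keep S2 H3.3 profiles as a separate feature, because at dCTCF-bound H3K27me3 boundaries low-salt H3.3 can peak where turnover dips. Take the direction from CATCH-IT, and check that any dip persists after accounting for occupancy.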